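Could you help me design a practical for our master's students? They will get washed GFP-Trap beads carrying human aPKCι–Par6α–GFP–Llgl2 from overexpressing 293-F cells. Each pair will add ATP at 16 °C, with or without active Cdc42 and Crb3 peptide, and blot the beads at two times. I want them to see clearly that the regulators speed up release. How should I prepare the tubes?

Preload the beads with 10 µM ADP in buffer containing 10 mM MgCl2. Without that step, ATP alone strips about four fifths of the aPKC–Par6 within minutes, and your students' lanes will look much alike. Preloaded complex needs both ATP and regulators to come off efficiently.

Have them add 100 µM ATP, with or without 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, and sample at 2.5 and 15 minutes. Rehearse once, and use the preparation if ATP alone leaves most protein bound while adding the regulators clears it.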